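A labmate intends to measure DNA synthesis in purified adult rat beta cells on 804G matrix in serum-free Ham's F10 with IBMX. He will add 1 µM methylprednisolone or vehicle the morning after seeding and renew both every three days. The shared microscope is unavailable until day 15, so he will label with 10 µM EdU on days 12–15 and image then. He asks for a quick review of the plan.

The plan is sound. A late imaging date causes trouble when it pushes back the first dose, because these cells lose their proliferative response to methylprednisolone if they reach day 6 untreated. His cells receive it the morning after seeding, while they are responsive, and they stay on it. Under continuous treatment, DNA synthesis remains elevated through day 15, which covers his entire labeling period. He needs no earlier booking or extra timing control. He should run it as written and compare the EdU-positive fractions in steroid and vehicle wells.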